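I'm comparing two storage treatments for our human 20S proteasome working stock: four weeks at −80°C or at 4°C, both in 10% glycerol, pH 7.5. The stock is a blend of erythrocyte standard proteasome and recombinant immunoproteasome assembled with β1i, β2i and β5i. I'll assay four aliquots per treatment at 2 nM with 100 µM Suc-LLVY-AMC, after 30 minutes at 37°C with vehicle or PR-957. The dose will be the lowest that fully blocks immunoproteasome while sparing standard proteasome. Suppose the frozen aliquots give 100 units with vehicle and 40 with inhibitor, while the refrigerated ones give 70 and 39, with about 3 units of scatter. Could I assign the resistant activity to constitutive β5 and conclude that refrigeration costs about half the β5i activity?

The inhibitor-sensitive activity is 60 units frozen and 31 refrigerated, a loss of about 48%, while the resistant activity barely moves. With 3 units of scatter and four aliquots, that drop is well beyond noise. What needs thought is whose activity each part represents, since AMC fluorescence is the same whichever site releases it.

Could the resistant 40 units include immunoproteasome? β1i can cleave after hydrophobic residues, so a dose that blocked only β5i might leave some signal behind. But you are choosing the dose to block the immunoproteasome fully while sparing the standard enzyme, which excludes that, and within the standard particle β5 dominates cleavage of this substrate. The same dose criterion means that any β1i contribution falls in the sensitive part. β5i is the main Suc-LLVY-AMC site there, so a minor β1i share is a poor explanation for losing half the signal.

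Could storage have changed what the inhibitor sees? If refrigerated immunoproteasome escaped inhibition, or a contaminating protease appeared, the resistant activity should rise. It stays at 39 against 40, so you would need a coincidentally matching loss of β5. General adsorption, a pipetting difference or fluorescence quenching should lower both parts, and that hasn't happened either. At 2 nM enzyme, the inhibitor is unlikely to be depleted differently between treatments. Free AMC or a stable contaminant could contribute to both resistant readings, but it would cancel in the subtraction and leave the loss unchanged.

Finally, 20S activity depends on substrate entry through the gate as well as on the catalytic sites. You therefore can't tell whether refrigeration damaged β5i itself, altered gating or aggregated the immunoproteasomes. That limits claims about mechanism, but each would be a real loss of activity in your working stock.

So yes, with those results I would assign the blank-corrected resistant activity to constitutive β5 and conclude that four weeks at 4°C costs about half the β5i activity, measured with Suc-LLVY-AMC and relative to storage at −80°C. I'm fairly confident of that reading and would keep the stock frozen.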